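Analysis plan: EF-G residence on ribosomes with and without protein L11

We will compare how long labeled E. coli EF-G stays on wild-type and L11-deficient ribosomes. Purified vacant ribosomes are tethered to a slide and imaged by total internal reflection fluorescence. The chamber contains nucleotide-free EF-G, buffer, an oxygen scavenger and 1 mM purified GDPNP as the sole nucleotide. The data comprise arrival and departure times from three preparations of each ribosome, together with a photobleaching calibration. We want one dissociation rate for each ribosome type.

The usual first choice is to fit each dwell distribution at this one nucleotide condition and invert the lifetime, and that is appropriate here. It can mislead when GDPNP is mixed with GTP, because bound EF-G appears to escape by exchanging analog for GTP, making its lifetime depend on their ratio. Our chamber contains no GTP, so that exit is unavailable and a ratio series is unnecessary.

We will fit an exponential by maximum likelihood, treating events still present in the last frame as censored. The observed lifetime is then the total bound time divided by the number of observed disappearances. We will check the fit against the survival curve and add a second component only if the data require it.

The dissociation rate will be calculated as koff = 1/τobserved − 1/τbleach. If bleaching accounts for much of the signal loss, we will repeat the imaging with less light. We will report each rate with its uncertainty across preparations and compare the two ribosome types directly at 1 mM GDPNP.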